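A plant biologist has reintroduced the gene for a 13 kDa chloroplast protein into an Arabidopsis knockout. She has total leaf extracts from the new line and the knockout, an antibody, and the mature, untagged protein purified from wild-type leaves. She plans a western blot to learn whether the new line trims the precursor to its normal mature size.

A band's position reflects both the protein and whatever is loaded with it. Let m be the distance travelled by pure mature protein, e the distance lost because of extract, and p the distance lost because the protein really differs. Treating these as roughly additive gives:

Pure standard = m

Test extract = m − e − p

Their difference is e + p, so slowing by extract could be mistaken for faulty trimming. Standard mixed into knockout extract travels m − e. Subtracting the test distance from this leaves p alone.

The first gel therefore needs that mixture. Combine standard and knockout extract before adding sample buffer, matching the test sample's tissue load and approximate signal. Run pure standard, mixture, test extract and plain knockout side by side. A band absent from the knockout supports normal trimming if p is zero within the scatter of repeat runs.

Slowing is known for the small bacterial protein CfaB in one gel system, and leaves may behave differently. The gap between the pure and mixed lanes gives her own value of e.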